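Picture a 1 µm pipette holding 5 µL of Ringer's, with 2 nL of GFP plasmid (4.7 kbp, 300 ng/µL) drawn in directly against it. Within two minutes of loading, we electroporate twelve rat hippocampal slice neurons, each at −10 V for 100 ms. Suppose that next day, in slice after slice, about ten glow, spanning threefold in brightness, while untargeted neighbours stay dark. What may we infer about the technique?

From the moment of loading, the plasmid sits against 2,500 times its volume of Ringer's, so the first concern is dilution before delivery. In a narrow taper, however, 2 nL forms a column roughly a millimetre long, and flow at this scale is laminar. A 4.7 kbp plasmid diffuses at roughly 5 µm² per second, moving only about 35 µm in two minutes. The rear boundary blurs, but DNA at the tip stays near its loading concentration. Substantial dilution by diffusion would take hours, so the twelfth neuron meets much the same solution as the first.

Each targeted neuron then experiences a brief field concentrated at the tip, which opens pores while the negative pipette drives DNA towards the cell. The membrane reseals over seconds to minutes, and GFP accumulates overnight. Injury could remove some cells, but those that glow have remained able to transcribe and translate, and death and failed delivery together account for only about two in twelve. Neighbours experience a much weaker field and rapidly diluted DNA, consistent with their staying dark.

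The supported inference is that a 2 nL front-loaded sample, with no barrier separating it from the saline, reproducibly transfects a dozen chosen neurons at about 80% efficiency with single-cell selectivity. The threefold brightness range is unsurprising given differences in uptake, nuclear entry and cell size, and means that expression level is only loosely controlled. This holds for the two-minute working window tested, without establishing performance after long waits or fully normal neuronal physiology.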